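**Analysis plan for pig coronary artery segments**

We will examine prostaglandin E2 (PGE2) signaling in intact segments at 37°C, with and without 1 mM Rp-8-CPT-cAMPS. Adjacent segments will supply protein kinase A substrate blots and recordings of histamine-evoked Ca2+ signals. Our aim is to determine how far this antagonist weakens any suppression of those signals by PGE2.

Bands arise from many phosphorylated proteins, which need not include those governing Ca2+. In cultured human aortic smooth muscle at 20°C, this antagonist weakens bands yet preserves maximal suppression. That pattern is unproven in arteries, so we will check both readouts at baseline, at half-maximal and maximal PGE2, and with phosphorylation-matched 8-Br-cAMP. Reduced phosphorylation with undiminished maximal suppression will count as separation.

Because saturating doses mask sensitivity changes, we will fit entire concentration curves. Functional conclusions will rest on their maxima and the ratio of half-maximal concentrations, treated over control.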